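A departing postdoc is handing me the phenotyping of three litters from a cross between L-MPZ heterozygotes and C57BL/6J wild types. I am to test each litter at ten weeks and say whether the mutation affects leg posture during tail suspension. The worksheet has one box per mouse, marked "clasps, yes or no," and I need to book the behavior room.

That box invites a quick look, which would probably pass these carriers as normal. They tend to stay spread early and draw their legs together over minutes, while most wild types remain spread.

So I need approval for six unbroken minutes on camera, with a stop for distress. I will add columns for the angle between the hindlimbs at 1–2 and 4–5 minutes, making the second my main outcome. I will set landmarks and frame rules in advance, measure blind, and compare genotype groups, as individual mice have no established threshold.

Direct evidence that this beats quick scoring is thin. Recording clasping and angle over the opening half minute will show whether we needed the extra time.

If the carriers narrow late, I will add motor nerve conduction and rotarod at 20 rpm for three five-minute trials. A motor deficit is the probable explanation, though even poor results on both would leave more passive hanging possible. I will book enough time for six minutes per mouse, plus handling.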